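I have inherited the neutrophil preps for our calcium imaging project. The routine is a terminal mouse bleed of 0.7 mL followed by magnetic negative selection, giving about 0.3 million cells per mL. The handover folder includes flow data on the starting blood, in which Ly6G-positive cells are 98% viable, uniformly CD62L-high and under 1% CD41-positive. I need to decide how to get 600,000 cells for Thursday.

Do the donors need any preparation? I would consider depleting their platelets if many neutrophils had platelets stuck to them, since such aggregates lower recovery from negative selection. That would show up as the platelet marker CD41 on Ly6G-positive cells before the kit. Here it is under 1%, so aggregates are already rare and an antibody injection would have almost nothing to rescue. I will follow the routine as written. At 210,000 cells per bleed, three untreated mice should just cover Thursday's session.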